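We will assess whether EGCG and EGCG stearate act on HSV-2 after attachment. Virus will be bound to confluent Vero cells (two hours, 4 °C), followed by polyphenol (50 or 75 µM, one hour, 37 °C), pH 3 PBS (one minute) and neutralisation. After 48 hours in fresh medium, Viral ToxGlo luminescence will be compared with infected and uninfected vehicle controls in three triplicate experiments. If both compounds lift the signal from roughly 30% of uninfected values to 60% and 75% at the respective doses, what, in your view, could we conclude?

ToxGlo reports cellular ATP, so I first wonder whether the polyphenols could raise the signal without affecting infection. EGCG can generate peroxide in medium and interfere with enzymes, and the stearate can disturb membranes, but these effects would generally lower luminescence. The free compounds are also removed two days before reading, and confluent cells have little room to double their ATP through growth. Cold, solvent and brief acid exposure are shared with the controls. I can't see these producing a rise from 30% to 75%.

Next I consider what the acid leaves behind. It inactivates virus still outside the cells, but needn't remove protein-bound EGCG or membrane-lodged stearate. Retained compound could therefore affect replication or later spread. That limits how precisely I can name the step, although the hour at full concentration is the likelier source of protection, especially as the much less lipophilic EGCG works equally well.

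Finally, the cold step leaves attached virions exposed, so the compounds could damage their envelopes or glycoproteins directly. That is quite plausible, but it still counts as acting after attachment. Virus that had not yet bound should contribute little, assuming the inoculum is removed as usual.

I would conclude that both compounds protect Vero cells when added after HSV-2 has attached, recovering about 43% and 64% of the lost ATP signal at 50 and 75 µM. Reduced entry of bound virus is my likeliest explanation, though the assay doesn't distinguish blocked penetration from inactivation at the surface, and those percentages aren't reductions in viral titre.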